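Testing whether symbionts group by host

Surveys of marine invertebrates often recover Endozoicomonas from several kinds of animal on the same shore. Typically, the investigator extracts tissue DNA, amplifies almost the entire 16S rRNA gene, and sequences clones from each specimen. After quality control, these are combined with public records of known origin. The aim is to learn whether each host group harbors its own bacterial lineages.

Sort the sequences by gene copy type before building a tree. Endozoicomonas can contain divergent 16S paralogs, so pooling may create or conceal host patterns, even with high bootstrap support.

1. Align sequences of at least 1,400 bases with the separate copies from finished genomes. Locate recurring blocks that distinguish copies within a strain, as there is no established identity cutoff.
2. Classify both clones and public records at these positions, setting doubtful cases aside.
3. Retain the type commonest among references. Be prepared to remove around a third of the data. Tally losses by host, and give any other abundant type its own analysis.
4. Realign with Hahella and Zooshikella as outgroups. Run parsimony and maximum likelihood with 1,000 bootstraps each, and Bayesian inference to convergence.
5. Interpret only the strict consensus, which contains the clades common to all three trees. Even after filtering, roughly two splits in three can depend on the method.

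Restrict conclusions to broad host groups. Separating the symbionts of close relatives may require genomes.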